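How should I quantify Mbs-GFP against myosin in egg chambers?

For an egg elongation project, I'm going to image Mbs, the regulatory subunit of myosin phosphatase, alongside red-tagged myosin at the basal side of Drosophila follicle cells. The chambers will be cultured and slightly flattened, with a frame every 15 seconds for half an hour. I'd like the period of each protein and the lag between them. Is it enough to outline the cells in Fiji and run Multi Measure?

Those outlines will give you clear myosin pulses and a nearly flat Mbs line, from which you can't get a trustworthy lag. Mbs does oscillate where myosin collects, with its gains there likely balanced by losses over the remaining basal surface. The essential change is to add a small ROI on the medial myosin patch.

Start by cropping each cell and registering its frames on the centroid. To get an initial position, make an average projection of the myosin movie, threshold the brightest medial patch at half its maximum, and draw a square that fits inside. Leave the square in that position on the registered stack.

Now run Multi Measure on both channels, using both the square and the full outline. Plot all four traces together. Redo the square at a couple of other sizes to see whether the result holds.

One simple route to the numbers is to bleach-correct the traces and scale each to a mean of one. Autocorrelate each local trace and read the period from the first peak away from zero. Then calculate corr[myosin(t), Mbs(t + τ)] over a range of shifts and take the τ with the highest value. Positive values mean Mbs comes later. Expect myosin's period and a lag near one minute, which is about four frames for you.

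Include two controls. Put an inert fluorophore through the same steps to catch brightness changes from contraction or focus. Also stain for Mbs with an antibody and check that the GFP distribution matches it at different pulse stages.

Finally, measure integrated density in the patch and in the basal area outside it. Use the word "redistribution" only if the outside loss roughly equals the inside gain, and stick to "local enrichment" if it doesn't.

Keep your outlines for the comparison, but report the Mbs period and lag from the square.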